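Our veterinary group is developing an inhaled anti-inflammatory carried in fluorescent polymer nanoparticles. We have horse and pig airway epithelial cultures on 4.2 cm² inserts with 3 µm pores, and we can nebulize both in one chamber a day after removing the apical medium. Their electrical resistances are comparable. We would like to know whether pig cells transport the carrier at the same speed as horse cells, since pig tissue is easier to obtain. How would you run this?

Build the experiment around the fluid lying on the cells. One culture may accumulate several times more than the other, diluting the carrier and extending its path. Early basal readings could then suggest different transport speeds even if the cells behave alike.

1. Allocate about ten extra inserts per species to depth measurement. Exclude them from resistance readings, which add liquid. Remove apical medium identically throughout, note the time and gently scrape away cells growing beneath the membranes.

2. When exposure is due, pipette the fluid off the extras without rinsing. Depth in µm is 10 × volume in µL / 4.2. Report its mean and standard deviation. Under about 10 µm, give an upper limit or use confocal microscopy. This measurement matters most.

3. Measure the liquid your nebulizer delivers per area, convert it to depth and add it. Compare starting concentrations using µg/mL = 10 × dose in ng/cm² / combined depth in µm.

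4. Try several doses. Pick one with quantifiable basal fluorescence, in a range where the fraction crossing is independent of dose for both species. Shallow fluid may favor clumping at high doses.

5. Straight after nebulizing, wash each underside and transfer the inserts to clean plates, so stray aerosol is not counted as transport.

6. Harvest early and late, for example at 2 and 24 hours. Keep basal medium, two pooled apical rinses and cells in separate tubes. Check their sum against deposition in empty wells. Recovering about three quarters is realistic.

7. Read the kinetics beside the depths. If the wetter culture keeps carrier on top longer and later draws level, equalize depths, recheck resistance and repeat before rejecting pig cells.

Support for this effect comes from limited work with gold, and causation is unproven, so the last step is your test for this carrier. No validated correction factor exists. If depths match, or you only need a late, low-dose endpoint, the concern is smaller.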